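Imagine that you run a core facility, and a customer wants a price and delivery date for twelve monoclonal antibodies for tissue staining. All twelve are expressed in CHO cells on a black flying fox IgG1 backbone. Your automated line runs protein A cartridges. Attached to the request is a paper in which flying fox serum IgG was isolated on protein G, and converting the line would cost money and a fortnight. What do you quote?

Quote for your existing line, subject to one pilot run. You may be tempted to charge for the conversion, but that paper describes polyclonal serum, and its result need not hold for a single cloned subclass. Recombinant black flying fox IgG1 purifies on protein A as well as on protein G. So always ask which subclass you have and, if it is untested, whether its Fc retains the residues that contact the resin. Equal yields are unproven, so run one supernatant below capacity and look for escaped heavy chain before you promise milligrams.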